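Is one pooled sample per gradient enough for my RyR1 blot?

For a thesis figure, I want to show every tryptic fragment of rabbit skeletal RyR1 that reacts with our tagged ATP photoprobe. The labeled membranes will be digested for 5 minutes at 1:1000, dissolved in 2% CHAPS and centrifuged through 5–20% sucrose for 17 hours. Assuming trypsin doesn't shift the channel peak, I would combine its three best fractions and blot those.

No, that pool will miss most of the 70-kDa C-terminal fragment, which is heavily labeled. In this preparation it stays nearer the top while the rest of the channel reaches the normal position. You would see the other labeled fragments and come away with too low an estimate of C-terminal labeling.

Take an aliquot of solubilized digest before centrifuging, and keep everything from the tube. Blot equivalent proportions of that aliquot, your peak pool, the pooled leftovers and the pellet. Next to them, run the same samples from a labeling done with excess ATP.

Find the competable band that drops between input and peak, then blot single fractions to see where it went. Confirm it by N-terminal sequencing, because the calcium pump sits in those fractions too and ATP also competes its labeling. To compare labeling per unit protein, measure each fragment where you recover it, taking label/stain without ATP minus label/stain with ATP.

Make your thesis figure a blot across the full gradient, with an input lane beside it.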